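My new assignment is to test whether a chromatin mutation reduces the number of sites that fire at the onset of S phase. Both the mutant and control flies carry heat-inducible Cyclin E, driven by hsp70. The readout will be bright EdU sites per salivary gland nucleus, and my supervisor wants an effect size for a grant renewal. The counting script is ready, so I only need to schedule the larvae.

Counts change as S phase advances, so I need nuclei at matching stages. A routine 37 °C shock scatters entry, probably through uneven recovery of transcription, and stage differences could masquerade as a mutant effect. I will use 35 °C for 30 minutes, choose larvae nearing pupation, whose own replication has mostly ceased, and dissect 70–90 minutes afterward. That window is not established for every background. I will therefore check each genotype at ten-minute steps from 60 to 100 minutes, beside unshocked controls, and count when early patterns first appear in nearly all nuclei.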